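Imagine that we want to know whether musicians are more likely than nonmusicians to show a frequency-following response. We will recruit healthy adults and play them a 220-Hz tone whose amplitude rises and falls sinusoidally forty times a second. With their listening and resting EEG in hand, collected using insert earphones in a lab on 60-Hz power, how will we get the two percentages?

Both percentages depend on whom we count. Carrier-only scoring loses the occasional healthy listener who passes just at the upper sideband, 220 plus 40 hertz. We have only slim evidence for that, from this very tone. So test 220 and 260, leaving out the lower sideband because 180 is a mains harmonic. Put separate, matched silent epochs through the combined rule, tightening it if too many pass. Clamp the earphone tube to expose electrical leakage, and discount surviving peaks. Then, in both groups, count everyone who passes at either frequency.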